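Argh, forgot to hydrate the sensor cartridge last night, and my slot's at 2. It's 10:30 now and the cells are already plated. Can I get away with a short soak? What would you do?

Probably, yes, but get it soaking now. You'll have a little over three hours, against the usual recommended minimum of four, so it may calibrate fine but give somewhat noisier readings.

1. Add XF Calibrant, prewarmed if available, at 200 µl per well for a 96-well cartridge or 1 ml for a 24-well one. Skip the water step and put it in a humidified 37 °C incubator without CO2.
2. Lift and lower the cartridge a few times to dislodge bubbles from the sensors.
3. Ask whether anyone has a spare hydrated cartridge or can swap slots. Starting calibration at 2:45 or later would give you the full four hours.
4. Otherwise, change the cells into assay medium around 1:20, load the ports around 1:40 and calibrate at 2. If the slot moves, shift these times with it.
5. Check the calibration results before loading the cells, and add a couple of baseline cycles to spot drift.

If only a few wells fail, exclude them. If many do, soak for another hour and recalibrate, or hydrate a fresh cartridge for tomorrow. Keeping the cells in growth medium until calibration passes preserves that option, at the cost of about an hour's delay, and is what I'd do with precious samples. Note the short soak in your records either way.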